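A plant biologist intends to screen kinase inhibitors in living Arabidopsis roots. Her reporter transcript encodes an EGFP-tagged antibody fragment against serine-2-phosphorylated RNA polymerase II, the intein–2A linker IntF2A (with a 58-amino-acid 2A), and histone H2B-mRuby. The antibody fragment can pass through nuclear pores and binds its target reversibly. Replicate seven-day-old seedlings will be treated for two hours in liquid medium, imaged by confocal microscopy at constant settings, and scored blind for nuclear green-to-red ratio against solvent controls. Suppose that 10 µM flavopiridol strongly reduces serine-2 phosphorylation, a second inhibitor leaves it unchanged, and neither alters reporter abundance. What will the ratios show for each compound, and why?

I first need a reason for nuclear green to change, since EGFP fluoresces whether or not the fragment is bound. Binding to phosphorylated polymerase retains the probe in the nucleus, while free probe exchanges with the cytoplasm. Removing binding sites should therefore let some leave, and two hours is ample for that. H2B-mRuby stays on chromatin, providing a steady reference from the same transcript.

Could incomplete linker cleavage spoil this? An uncleaved fusion would anchor green to chromatin at a fixed ratio to red, compressing the response. But it would have to account for most of the nuclear green to hide a strong effect. The long 2A favours efficient separation, and the intein excises itself to remove the linker from the upstream protein. I would expect only a small remainder, equally present in treated and control roots.

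So I expect flavopiridol to lower the nuclear green-to-red ratio relative to solvent, as released probe redistributes into the cytoplasm with its total amount unchanged. The ratio will not reach zero, because free probe still occupies the nucleus. The second inhibitor leaves the binding sites intact, so its ratio should match the control.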